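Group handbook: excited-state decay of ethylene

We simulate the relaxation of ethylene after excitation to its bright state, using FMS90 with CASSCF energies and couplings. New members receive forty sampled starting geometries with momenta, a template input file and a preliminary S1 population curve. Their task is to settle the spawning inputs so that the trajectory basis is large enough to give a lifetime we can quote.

People commonly raise omax to admit more basis functions, but this also tightens another acceptance test.

1. Set omax between 0.4 and 0.6, because a child needs absolute overlap above omax with its parent at spawning, yet below omax with existing functions after back-propagation.
2. Avoid 0.9 and 0.1, because they discard useful children through the first and second tests, respectively.
3. Repeat identical starting conditions at 0.4, 0.5 and 0.6, since this window is empirical.
4. Quote the mid-range lifetime, because slower decay at either extreme is probably artificial.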